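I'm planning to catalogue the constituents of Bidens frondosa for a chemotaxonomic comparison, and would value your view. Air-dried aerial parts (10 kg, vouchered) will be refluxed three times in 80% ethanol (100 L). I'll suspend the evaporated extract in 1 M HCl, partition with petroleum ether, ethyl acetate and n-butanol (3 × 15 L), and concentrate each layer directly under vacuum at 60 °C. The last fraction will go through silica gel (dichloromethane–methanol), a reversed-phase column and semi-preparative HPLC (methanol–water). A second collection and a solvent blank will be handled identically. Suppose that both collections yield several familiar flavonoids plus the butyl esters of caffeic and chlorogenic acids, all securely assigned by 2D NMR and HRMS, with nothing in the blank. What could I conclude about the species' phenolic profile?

What catches my eye is that the butanol is shaken with 1 M HCl and then concentrated without being neutralised. Butanol dissolves a good deal of water, so it will carry acid with it. Evaporating that many litres at 60 °C takes hours, and water leaves early with the azeotrope. That leaves carboxylic acids warming in excess butanol with a strong acid catalyst, which amounts to a Fischer esterification.

Would the starting materials be there? Chlorogenic acid partitions well into butanol. Much of the free caffeic acid would leave in the ethyl acetate, but any remainder, along with cleavage or transesterification of caffeoyl conjugates, could supply butyl caffeate. So these are just the products I'd expect the workup to make. The second collection undergoes the same chemistry, and the blank contains no plant acids to esterify. NMR and HRMS establish the structures without telling you where they formed.

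You could report the flavonoids, bearing in mind that warm acid may have released some aglycones from glycosides, and infer that the plant contains caffeoyl compounds, probably including chlorogenic acid. I'd treat both butyl esters as probable artefacts and exclude them from the chemotaxonomic comparison. To check, extract retained material cold, without acid or butanol, and run LC–MS against your isolated esters. Only finding them there would support a natural origin. For the main isolation, suspend the extract in plain water.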